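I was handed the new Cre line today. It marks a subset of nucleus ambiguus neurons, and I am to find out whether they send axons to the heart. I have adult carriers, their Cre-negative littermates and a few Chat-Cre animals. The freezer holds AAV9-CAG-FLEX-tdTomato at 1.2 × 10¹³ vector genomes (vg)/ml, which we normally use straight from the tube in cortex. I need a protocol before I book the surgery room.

My instinct is to load it neat, since the reporter has to fill axons all the way into the chest. But this is the ventrolateral medulla, where AAV can reportedly make mice suddenly ill two to three weeks after injection. I need about four weeks, and a smooth recovery won't tell me whether they'll get there. The cause isn't known, though circuits for breathing, swallowing and blood pressure all sit here. Dilution is therefore my main decision.

1. I'll add 2 µl of stock to 18 µl of cold sterile PBS. That gives 1.2 × 10¹² vg/ml, within the suggested 1–2 × 10¹².

2. I'll inject only the right side, which is enough for cardiac ganglia. To catch the scattered cardiac neurons, I'll put 50 nl at each of three rostrocaudal positions roughly 300 µm apart, leaving the pipette in for five minutes each time.

3. I'll log the dose as titer × nanoliters × 10⁻⁶, which makes 6 × 10⁷ vg per site and 1.8 × 10⁸ per mouse.

4. I'll take a few animals through all four weeks before committing the rest. Humane endpoints get written down first. I'll check weight, breathing and activity every day, most carefully from week two, and cut the dose if any animal deteriorates late.

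5. I'll perfuse at four weeks, stain heart sections for tdTomato and PGP9.5, and quench background with 0.1% Sudan Black.

6. I'll confirm that ChAT-positive ambiguus cells express the reporter. The Cre-negative littermates must be blank, as must the dorsal motor nucleus of the vagus, which has its own cardiac projection.

The evidence for sensitivity at this dose is thin, so I'll run the Chat-Cre mice alongside. If their ganglia are labeled, an empty heart in the new line means something. If theirs are faint too, I'll work on the staining before considering more virus.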